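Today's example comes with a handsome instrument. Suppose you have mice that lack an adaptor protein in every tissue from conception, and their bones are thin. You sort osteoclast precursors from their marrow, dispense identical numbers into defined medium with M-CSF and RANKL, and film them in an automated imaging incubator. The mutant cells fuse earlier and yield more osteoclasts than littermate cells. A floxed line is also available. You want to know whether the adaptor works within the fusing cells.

Ask yourselves where those cells were before the film began. They grew up in a mutant mouse, exposed to its cytokines, hormones and stroma. Sorting matches their surface markers, but it cannot undo priming. The whole gap between your curves could therefore appear even if the adaptor does nothing in these cells. We know of this from limited work in mice, so nobody can tell you how common it is. You have to test your own gene.

So let the cells lose the gene after they leave the animal. Cross the floxed line to CreERt2 and harvest without ever giving tamoxifen. Treat half of each preparation with 4-hydroxytamoxifen, starting at 300 nM for three days, and half with vehicle. Do likewise for Cre-negative littermates. Verify deletion by genomic qPCR, then film at submaximal RANKL, where an increase has room to show.

Your estimate is the treatment difference with Cre minus the treatment difference without it. If it reproduces the original gap, you have support for an intrinsic role. If it sits tightly around zero, look first to other cell types.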